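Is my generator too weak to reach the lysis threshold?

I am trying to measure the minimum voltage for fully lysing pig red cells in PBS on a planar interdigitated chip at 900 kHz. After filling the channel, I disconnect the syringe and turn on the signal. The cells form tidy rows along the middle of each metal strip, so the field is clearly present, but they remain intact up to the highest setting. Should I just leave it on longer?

Those rows along the strip centres are the giveaway. Negative dielectrophoresis has gathered your cells where the field is weakest, and waiting longer risks cooking them. Your generator may suffice once flow forces them across successive edges.

Reconnect the syringe and pump at 1–2 mm/s. Beginning at full output, wait several channel transits, then check that cells stream in while none stream out or accumulate. Drop roughly one volt per brief run, cooling in between, until some survive. The preceding setting is your minimum for that speed only, so measure again at each speed you need.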